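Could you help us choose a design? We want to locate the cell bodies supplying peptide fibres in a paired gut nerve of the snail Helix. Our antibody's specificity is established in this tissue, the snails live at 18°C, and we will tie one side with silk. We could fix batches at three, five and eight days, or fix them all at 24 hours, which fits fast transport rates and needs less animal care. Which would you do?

Most people would ask first about cross-reactivity, but your antibody validation covers that.

My concern is that the shorter design scores each animal once, at a time calculated from the quickest event in the system. If the visible outcome depends on something slower, delay will pass for failure. Enzymologists see this with proteins that burst bacteria: an impaired variant can leave a suspension cloudy throughout a run designed for the normal enzyme, then clear it rapidly afterwards.

Your 24-hour nerves could be that cloudy suspension. Finding equal staining on both sides, you might decide that the knots were loose, or that the fibres run equally in both directions.

I would take the longer series. When the esophageal nerve is tied in living Aplysia at about 15°C, peptide staining is unaltered after a day and inconsistent after two, so one waits three days to fix. Even then, the accumulation predicted from transport may be missing. The informative change is fading on the side cut off from the cell bodies, probably because those axons degenerate.

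That evidence is thin and comes from another species, so let your series establish the timing for Helix. Tie tightly enough to sever the axons, and compare each segment with the matching length of the opposite nerve. Treat unchanged staining as undecided. If the ganglion side fades, suspect peripheral cell bodies, and confirm by backfilling toward the gut with biocytin and staining for the peptide in several preparations.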